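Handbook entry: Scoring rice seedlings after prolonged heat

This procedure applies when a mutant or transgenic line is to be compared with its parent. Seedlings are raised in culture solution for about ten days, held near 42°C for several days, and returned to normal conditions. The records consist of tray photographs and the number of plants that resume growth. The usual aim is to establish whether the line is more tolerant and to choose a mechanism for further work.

Always run this assay at two humidities. Shoots can dry to death above a full reservoir when transpiration exceeds uptake, so a single humidity confounds water retention with other protection. Expect more survivors in near-saturated air, even though it suppresses leaf cooling.

1. Calculate the air's vapor pressure deficit in kPa as 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C and RH in percent. At 65% humidity, heating from 28°C to 42°C raises it from 1.3 to 2.9 kPa, so an unchanged setting adds drying stress.

2. Assign every genotype to both moderate and near-saturated humidity. This is the most important step, because it varies water loss at one air temperature. Replenish solution daily so that roots remain covered.

3. Pilot three and four days of heat, since complete death or survival conceals differences. Then perform three independent experiments with about 50 seedlings per group. Allow about ten days of recovery to distinguish injury from death.

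4. Sample spare plants for at least 36 hours, because differences in hydration may take a day to emerge. Weigh leaves fresh, after overnight soaking (turgid), and after drying. Relative water content is 100 × (fresh − dry)/(turgid − dry). Measure stomatal conductance and density to help explain any difference.

5. Compare the survival gap between genotypes across humidities. Shrinkage near saturation implicates water loss. A remaining gap suggests additional protection, such as faster heat shock protein induction, which should be checked within the first half hour.

6. Log leaf and solution temperatures throughout. If plants in drier air are no hotter but dehydrate and die more often, water loss probably outweighs cooling.

The supporting evidence covers one japonica background and lacks leaf temperatures, so measure the effect in your own lines. Do not assume it holds for brief shocks, field crops or flowering plants.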